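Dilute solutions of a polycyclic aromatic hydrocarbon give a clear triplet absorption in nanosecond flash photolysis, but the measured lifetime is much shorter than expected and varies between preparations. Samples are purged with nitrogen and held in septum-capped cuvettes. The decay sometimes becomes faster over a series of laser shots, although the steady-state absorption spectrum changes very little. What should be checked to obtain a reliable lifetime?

Residual oxygen is the likeliest cause. It quenches at around 10⁹ M⁻¹ s⁻¹ or faster, so even 1 µM limits the lifetime to a millisecond or less. Check the following in order:

1. Test for leaks by repeating a measurement after 20 minutes in the dark. A faster decay suggests air is entering, and recovery on purging again confirms it. Use four or five freeze-pump-thaw cycles in a cell with a side bulb and PTFE stopcock. Failing that, bubble solvent-saturated argon for 20 to 30 minutes, avoiding permeable tubing.
2. Look for photoproducts, which can quench at levels invisible in the absorption spectrum. If the decay shortens with shot count and purging doesn't restore it, use fresh or flowing solution and shutter the probe lamp between shots.
3. Reduce the pulse energy fourfold. A slower initial decay indicates triplet-triplet annihilation, so work at low energy or fit mixed first- and second-order kinetics.
4. Vary the concentration. A rate that rises with concentration at equal triplet signal indicates self-quenching or an impurity in the compound. Purify it, use fresh spectroscopic solvent and extrapolate to zero concentration.

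Trust the lifetime once it is independent of further degassing, pulse energy and shot count across separate preparations. Anthracene run identically is a useful check on your degassing.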